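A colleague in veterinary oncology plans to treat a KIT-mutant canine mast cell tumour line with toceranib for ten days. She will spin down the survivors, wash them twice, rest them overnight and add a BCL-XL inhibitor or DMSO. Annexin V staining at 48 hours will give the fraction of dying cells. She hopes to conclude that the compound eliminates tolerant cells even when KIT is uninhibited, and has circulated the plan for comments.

The staining will show whether the compound kills, but nothing in the plan shows that KIT is active. Washing establishes only that the medium has been replaced. In human ALK1903 lung cancer persisters, ALK phosphorylation is still low a day after alectinib is taken away, returning by about two weeks. The timing for KIT after toceranib is not established, so she should make these additions even if she expects the drug to clear quickly.

1. Set aside enough washed cells in DMSO wells for lysates at dosing and at 48 hours. Carry untreated parental cells and survivors kept in toceranib alongside them.
2. At dosing, blot all three for phospho-KIT and total KIT, using antibodies that recognise the canine protein. Compare the ratios of phosphorylated to total protein. ERK and AKT phosphorylation are unsuitable substitutes because other receptors can sustain them.
3. If the washed cells are near the parental ratio, carry on with the planned analysis and conclusion.
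4. If their ratio is low, blot the 48-hour sample as well. Describe the killing as occurring in toceranib-free medium, with KIT phosphorylation still low at dosing.

A low ratio would leave her original question open. A reasonable first attempt at answering it is to follow phospho-KIT on days 0, 1, 3, 7 and 15 after washing. At the first point of recovery, she should test the BCL-XL inhibitor with and without toceranib, and compare the response to toceranib alone with that of parental cells.

If tolerance has been lost, she should report the result as applying to resensitised cells. If tolerance remains and killing requires toceranib, she should pursue the combination. If tolerance remains and the compound kills alone, she can conclude that it eliminates tolerant cells without concurrent KIT inhibition.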